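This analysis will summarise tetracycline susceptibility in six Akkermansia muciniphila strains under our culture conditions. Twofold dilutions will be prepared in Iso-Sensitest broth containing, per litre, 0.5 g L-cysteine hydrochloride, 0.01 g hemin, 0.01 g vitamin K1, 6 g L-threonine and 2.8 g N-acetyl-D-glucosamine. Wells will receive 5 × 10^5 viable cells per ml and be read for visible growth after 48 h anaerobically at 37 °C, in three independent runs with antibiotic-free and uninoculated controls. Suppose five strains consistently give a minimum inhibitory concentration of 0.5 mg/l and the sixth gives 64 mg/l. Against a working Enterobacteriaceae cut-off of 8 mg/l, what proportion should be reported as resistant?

The first consideration is whether the medium could distort the endpoints. Akkermansia muciniphila is usually grown on mucin, but N-acetylglucosamine and threonine supply its key requirements in mucin-free broth, and cysteine helps maintain reducing conditions. Poor growth masquerading as susceptibility would be evident in the antibiotic-free wells.

Tetracycline can also lose some activity through metal binding or decay over 48 hours. To change a classification, however, the low values would have to be underestimated more than 16-fold, or the high value overestimated at least eightfold. Inhibition of five strains at 0.5 mg/l shows that the drug remains potent, and a modest loss shared by all wells cannot account for a reproducible 128-fold separation.

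The remaining concern is that the cut-off is borrowed from unrelated organisms. That would matter for values close to 8 mg/l, but these lie four doubling dilutions below it and three above it. Any threshold between the two groups gives the same count, so the borrowing limits clinical interpretation without affecting this summary.

The proportion to report is one of six strains, or about 17%, resistant to tetracycline against the working Enterobacteriaceae cut-off of 8 mg/l under the stated culture conditions. The MICs should accompany it: 64 mg/l for that strain and 0.5 mg/l for the other five. The figure describes this panel and is not an estimate of prevalence across the species.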